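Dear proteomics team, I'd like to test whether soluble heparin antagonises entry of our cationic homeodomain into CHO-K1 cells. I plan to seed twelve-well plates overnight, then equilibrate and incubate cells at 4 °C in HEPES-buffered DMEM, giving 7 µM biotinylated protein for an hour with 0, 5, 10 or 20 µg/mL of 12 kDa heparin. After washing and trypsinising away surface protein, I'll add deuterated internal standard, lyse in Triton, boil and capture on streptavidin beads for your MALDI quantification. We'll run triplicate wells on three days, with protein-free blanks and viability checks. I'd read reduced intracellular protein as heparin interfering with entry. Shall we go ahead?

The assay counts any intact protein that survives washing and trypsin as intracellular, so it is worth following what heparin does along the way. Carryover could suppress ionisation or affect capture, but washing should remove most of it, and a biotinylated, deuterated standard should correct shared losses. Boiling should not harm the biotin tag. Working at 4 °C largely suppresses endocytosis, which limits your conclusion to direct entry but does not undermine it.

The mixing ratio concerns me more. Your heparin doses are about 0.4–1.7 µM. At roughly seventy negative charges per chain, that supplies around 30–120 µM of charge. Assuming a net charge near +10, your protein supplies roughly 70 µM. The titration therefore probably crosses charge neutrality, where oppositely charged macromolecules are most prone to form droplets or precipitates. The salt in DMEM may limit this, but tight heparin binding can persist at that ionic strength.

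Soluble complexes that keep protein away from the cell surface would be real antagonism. Larger particles that hold protein away from the membrane would also be heparin interfering with entry, and your proposed reading does not depend on the size of the complex. Deposits should mostly be removed by washing and trypsin, and any remnant would tend to understate inhibition.

Is there a way for particles to deliver extra protein instead? They would need to be endocytosed. In warm cells, with protein in excess over long heparin chains, that is a real possibility, and it could turn the expected fall into a rise, although some labs see inhibition even at low heparin doses. But you both equilibrate and incubate at 4 °C, so endocytosis is suppressed before the cells meet the mixture. Direct translocation requires protein to engage the cell surface, and binding to soluble heparin should compete with that whether or not aggregates form.

The mixing ratio therefore gives no reason to alter this experiment. Go ahead with 7 µM protein and your 0–20 µg/mL series, taking a reduced signal as heparin antagonising entry in the cold.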